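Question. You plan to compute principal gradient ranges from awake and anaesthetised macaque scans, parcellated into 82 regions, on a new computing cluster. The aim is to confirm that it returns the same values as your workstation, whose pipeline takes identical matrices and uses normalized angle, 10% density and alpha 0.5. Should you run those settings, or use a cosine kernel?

Model answer. A coarse matrix is being thinned and its similarities compressed, which can obscure differences between conditions. Indeed, these defaults can miss anaesthetic contraction that cosine or 50–90% density reveals, probably because they sacrifice contrast. A study asking whether the states differ should vary both kernel and density.

For that weakness to mislead, however, someone must be drawing an inference about brain state. Here the comparison is between two computers given the same input. Any contrast lost on one should be lost equally on the other, and changing the kernel would produce different ranges even on a faultless installation.

Use normalized angle, 10% density and alpha 0.5, with the workstation's random seed. Compare the ranges scan by scan, and accept the cluster if they agree within numerical tolerance.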